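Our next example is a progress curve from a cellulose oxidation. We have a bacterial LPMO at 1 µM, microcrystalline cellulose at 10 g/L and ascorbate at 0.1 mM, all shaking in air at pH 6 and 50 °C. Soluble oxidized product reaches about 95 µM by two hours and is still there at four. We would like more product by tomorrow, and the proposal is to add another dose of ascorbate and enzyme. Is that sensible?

You may remember when that proposal deserves suspicion. If a reaction starts with about a millimolar ascorbate and stops after making only a fifth to a half as much product, the enzyme may have failed with reductant to spare. Fresh enzyme alone can restart such a mixture, and extra ascorbate can lower the yield, probably through peroxide damage.

Now look at what we put in. We supplied 100 micromolar ascorbate, and each cleavage costs about one molecule. Divide 95 by 100 and you get 0.95. The soluble product alone accounts for nearly the whole supply, before we count any oxidized sites on the solid or any side reactions. This reductant is spent, and new enzyme on its own would have almost nothing to drive it.

So yes, go ahead. Add another 0.1 millimolar of freshly prepared ascorbate, along with the planned 1 micromolar copper-loaded enzyme to cover any activity lost. Keep it shaking overnight, measure the oxidized products as before, and correct for the volume you added.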